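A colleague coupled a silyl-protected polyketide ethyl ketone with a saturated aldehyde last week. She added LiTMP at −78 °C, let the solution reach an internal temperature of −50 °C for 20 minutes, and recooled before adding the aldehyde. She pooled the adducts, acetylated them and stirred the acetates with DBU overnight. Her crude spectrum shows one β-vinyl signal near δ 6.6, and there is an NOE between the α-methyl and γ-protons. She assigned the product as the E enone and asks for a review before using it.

Her assignment is sound, and she can purify the enone and carry it forward.

The step a reviewer might question is pooling the aldol diastereomers, because DBU elimination does not necessarily turn every mixture into the E alkene. When the LiTMP enolate of a complex ethyl ketone warms above −30 °C, about a quarter of the eventual enone can be Z. A changed mixture of aldol diastereomers may be responsible, although that explanation is unproven. Such a batch would call for an isomer separation or a colder repeat.

Her enolate reached only −50 °C, and she measured that temperature in the solution itself. These are the conditions under which excellent E selectivity is expected, so pooling was appropriate.

She also read the spectra correctly. The crude sample shows the selectivity before the final column could remove a minor isomer. A β-vinyl proton near δ 6.6 fits a simple E enone, and the NOE places the α-methyl and γ-protons on the same side of the double bond. She has no reason to separate the adducts or screen temperatures.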